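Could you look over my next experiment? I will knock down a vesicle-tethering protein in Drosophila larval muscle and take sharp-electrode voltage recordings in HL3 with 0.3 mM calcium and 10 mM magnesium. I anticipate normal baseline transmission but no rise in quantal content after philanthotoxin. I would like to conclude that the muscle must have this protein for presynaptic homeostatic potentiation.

A complete block at 0.3 mM calcium can vanish at 1.5 mM, even when baseline transmission is normal. Recovery is unusual, but it occurs with muscle knockdown of Rab11 or Vps34, and your design would miss it. In the whole-animal Pi3K68D mutant, potentiation is still induced and its expression depends on recording calcium, though that would need checking for your knockdown.

Plan on both concentrations, and use two-electrode voltage clamp for both. If you clamped only at 1.5 mM, the change of technique could contribute to any recovery. Leave magnesium at 10 mM.

At each level, give half the knockdown and control preparations 15 μM philanthotoxin for 10 minutes, leaving the rest untreated. Take mean evoked current over mean miniature current as quantal content, and compare treated with untreated muscles of matching genotype and calcium. Half-sized miniatures need twice the quanta for full compensation.

Claim a requirement across 0.3–1.5 mM only if the knockdown fails at both while controls compensate. Write up a recovery as a calcium-sensitive defect.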